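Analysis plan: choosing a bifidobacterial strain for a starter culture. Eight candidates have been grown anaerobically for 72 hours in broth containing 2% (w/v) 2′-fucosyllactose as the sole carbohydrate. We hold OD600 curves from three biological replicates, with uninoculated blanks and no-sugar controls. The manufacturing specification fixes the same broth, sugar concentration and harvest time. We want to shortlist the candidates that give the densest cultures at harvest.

Candidates will be ranked directly on their 72-hour readings.

We considered whether additional sugar levels were needed. They matter when a reading at 2% is taken to represent a strain's best growth on an oligosaccharide, because yield can be substantially higher at lower concentrations. Here, manufacturing uses the very conditions tested. A higher yield at some other concentration would not change the choice, so no concentration series is planned.

For each replicate, we will subtract the matching uninoculated blank from the harvest OD600, using readings within the instrument's linear range. The no-sugar controls will show how much growth the base broth supports. We will plot the individual values and report each candidate's mean and standard deviation. After checking the residuals, we will compare candidates by one-way analysis of variance with Tukey intervals.

The leading candidate and any that cannot be distinguished from it will go forward. Results will be labeled "OD600 at 72 hours in production broth with 2% 2′-fucosyllactose," and conclusions will apply to that process.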